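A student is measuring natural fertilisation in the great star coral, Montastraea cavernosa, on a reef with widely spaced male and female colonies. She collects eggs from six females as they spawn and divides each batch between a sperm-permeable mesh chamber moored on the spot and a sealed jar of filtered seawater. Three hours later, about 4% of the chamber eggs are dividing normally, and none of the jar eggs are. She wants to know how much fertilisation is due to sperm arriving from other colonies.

**1. What is the usual calculation, and when does it mislead?**

The usual calculation subtracts sealed-control fertilisation from chamber fertilisation and credits the remainder to other colonies. It can mislead in hermaphrodites that can self, whose eggs are packaged with their own sperm. Selfing may start hours late, so a few percent fertilisation could all be selfed despite blank controls. Only offspring genotypes establish the sperm source in those species.

**2. Does that difficulty arise on this reef?**

It does not, because these colonies have separate sexes. The egg donors are females and release no sperm, so every fertilised egg has another colony as its father. The jars check for sperm picked up during collection and for eggs dividing without sperm, and they show no sign of either.

**3. What should she report?**

She should subtract as usual for each female, then report the mean, about 4%, with a confidence interval that treats the six females as replicates. This estimates fertilisation by other colonies under chamber conditions. She needs no genotyping to draw that conclusion.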